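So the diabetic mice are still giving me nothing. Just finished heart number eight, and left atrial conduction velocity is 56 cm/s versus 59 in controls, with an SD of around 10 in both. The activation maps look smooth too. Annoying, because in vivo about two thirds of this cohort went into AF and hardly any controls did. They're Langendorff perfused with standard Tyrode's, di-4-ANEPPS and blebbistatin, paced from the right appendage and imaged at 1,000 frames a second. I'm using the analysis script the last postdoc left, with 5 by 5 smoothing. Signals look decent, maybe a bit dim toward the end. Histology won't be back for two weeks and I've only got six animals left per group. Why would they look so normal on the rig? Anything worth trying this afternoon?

My best bet is that baseline velocity really is near normal, and the defect needs fast rates or autonomic input to show. In order, I'd consider these:

1. Steady pacing may hide poor conduction reserve or abnormal repolarisation. Pace the left atrium directly, shortening the cycle from 150 ms until capture fails, then add S1S2 and bursts. Compare velocity, refractory period, APD and alternans.

2. Isolation removes nerves and the diabetic environment. If bursts don't induce AF, repeat with about 0.3 µM carbachol in both groups. A selective diabetic response suggests cholinergic sensitivity.

3. The script may blur patchy slowing. Rerun with 3 by 3 and no smoothing, check the pixel calibration, and compare local delays. Activation crosses the atrium in only a few frames, so interpolate upstrokes and use 2,000 frames a second if light allows.

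This afternoon, reanalyse before using another animal, and compare early with late recordings to check that the dimming is only bleaching or washout. Then try the pacing protocol on one heart per group, with carbachol last.

With that SD, six more per group won't resolve 3 cm/s, so spend them on these tests. If AF occurs with normal conduction, look at calcium handling and atrial size. If it never occurs, repeat in vivo induction with atropine and propranolol in the remaining mice.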